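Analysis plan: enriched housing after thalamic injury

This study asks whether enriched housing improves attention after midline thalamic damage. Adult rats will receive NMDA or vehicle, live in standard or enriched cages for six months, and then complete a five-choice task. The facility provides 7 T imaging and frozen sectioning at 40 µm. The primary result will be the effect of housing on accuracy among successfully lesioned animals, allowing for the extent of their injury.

Eligibility will be decided before housing is randomised. Each rat will undergo T2-weighted imaging one hour after infusion, when NMDA-induced brightness is conspicuous and greatest and vehicle signal is negligible. Rats whose bright volume (summed area × slice spacing) falls below a preset threshold will be excluded from the lesion groups, since failures would dilute the housing effect. Experience elsewhere is mixed, so a pilot including vehicle controls will establish that threshold against histology.

Injury extent will come from NeuN immunostaining. A blinded observer will delineate neuron-free tissue, including gliosis, in a randomly started one-in-four series. Volume will equal summed area × 0.16 mm, with denser sampling whenever the Gundersen-Jensen error coefficient exceeds 7%.

We reject two more convenient measures. Bright volume inflates damage roughly fivefold and unevenly across animals. Low-magnification cresyl violet tracing omits about half because glia mask the margin, and omits more at survivals as long as ours.

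Accuracy will be modelled on housing both with and without NeuN volume, since housing could itself affect final damage.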